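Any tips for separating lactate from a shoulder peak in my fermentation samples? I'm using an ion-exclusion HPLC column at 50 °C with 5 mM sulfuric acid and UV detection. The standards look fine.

With clean standards, the shoulder is most likely another compound in your samples. Succinate is my first guess, since it elutes just before lactate on these columns, while formate comes just after. Glycerol also runs nearby but barely registers by UV.

First, run uninoculated medium and a fivefold dilution of a sample, then spike separate aliquots with lactate and the suspected acid. The medium reveals background peaks, better resolution on dilution suggests overload or a matrix effect, and the spikes show which part of the peak is which.

Then change one thing at a time:

- Try 35 and 60 °C, within your column's limit. Acids shift by different amounts with temperature, so this is often the easiest fix.
- Compare 2.5 and 10 mM sulfuric acid, equilibrating fully each time. Stronger eluent retains lactate slightly longer while moving succinate less, which can open the gap.
- Lower the flow, for example from 0.6 to 0.4 mL/min on a 7.8 mm column, and inject 5 to 10 µL. This helps most once the peaks are partly resolved.
- Dilute samples in mobile phase, check that they reach about pH 2 to 3, then spin and filter. Buffered broth can distort peaks even when standards behave.
- If the shoulder comes from the medium, pass acidified samples through a conditioned C18 cartridge to remove hydrophobic interferents, and check lactate recovery with a spike.

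It's also worth comparing 210 nm with 260 nm. Lactate has essentially no absorbance at 260 nm, so a signal there points to a strongly absorbing contaminant, which may be negligible on a refractive index detector.

If the peaks still overlap, use an aqueous-compatible C18 column with phosphate buffer near pH 2.5, or an enzymatic assay. Measure both D- and L-lactate with the latter, because your HPLC peak includes both.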